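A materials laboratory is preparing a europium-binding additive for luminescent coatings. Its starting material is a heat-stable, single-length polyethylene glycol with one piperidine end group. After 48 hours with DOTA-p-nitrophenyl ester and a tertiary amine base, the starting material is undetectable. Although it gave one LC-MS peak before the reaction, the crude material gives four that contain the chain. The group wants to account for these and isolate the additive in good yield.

Let the starting amine have mass A. Forming an amide with DOTA adds 386.18 and leaves three carboxylic acids. Each could carry a p-nitrophenyl group, presumably as an ester, adding 121.02. Thus

M = A + 386.18 + 121.02n, for n = 0, 1, 2 or 3.

One chain can therefore give four peaks, spaced by 60.5 as doubly charged ions, with the adducts retained longer on C18. How the extra groups arrive is unsettled, so check the masses.

All four species already contain the required amide. If a fraction f has n above zero, immediate purification can recover at most 1 − f of the conjugate. However, the nitrophenyl groups are heat-labile while the amide is robust, so warming drives n to zero.

It follows that, if the masses fit, the mixture should be stirred at 70 °C for about 3 hours with its base still present. Verify by LC-MS that the series has merged into one peak, continuing with hourly checks if necessary and stopping upon degradation. Only then evaporate and purify by HPLC. UV areas will overstate f, particularly on this weakly absorbing chain.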